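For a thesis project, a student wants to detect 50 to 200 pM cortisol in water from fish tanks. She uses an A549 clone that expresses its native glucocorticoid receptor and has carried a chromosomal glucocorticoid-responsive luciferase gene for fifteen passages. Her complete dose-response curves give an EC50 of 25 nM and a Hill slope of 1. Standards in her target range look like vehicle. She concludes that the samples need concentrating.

**1. Could the way the genes were delivered be hiding much better sensitivity?**

There is no reason to think so. That concern arises with transient co-transfection, which can inflate EC50 by two orders of magnitude, probably because individual cells take up unequal amounts of plasmid. One would then integrate the receptor and retest the selected pool. Her receptor is endogenous and her reporter is chromosomal, so she can accept 25 nM.

**2. Does the curve support her conclusion?**

Yes, it does. The fractional response is 1/(1 + (EC50/c)^h), where c is concentration and h is the Hill slope. Her targets produce about 0.2 to 0.8% of the full range, which is easily lost in noise.

**3. How should she proceed?**

She should use solid-phase extraction to achieve about hundredfold enrichment in the well. That gives 5 to 20 nM, or roughly 17 to 44% of the range. She should measure recovery from spiked water, confirm graded signals more than three standard deviations above the vehicle mean, and verify that a receptor antagonist suppresses them.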